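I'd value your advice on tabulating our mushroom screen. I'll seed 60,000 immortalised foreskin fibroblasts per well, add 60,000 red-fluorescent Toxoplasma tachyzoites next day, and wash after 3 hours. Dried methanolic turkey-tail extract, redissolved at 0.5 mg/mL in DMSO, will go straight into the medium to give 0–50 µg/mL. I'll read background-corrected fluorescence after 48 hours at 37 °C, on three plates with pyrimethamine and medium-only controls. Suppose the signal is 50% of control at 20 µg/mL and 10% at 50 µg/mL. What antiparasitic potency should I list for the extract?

Your stock is only 0.5 mg/mL, so reaching 20 µg/mL takes a 1-in-25 dilution, and 50 µg/mL takes 1-in-10. That means 4% and 10% DMSO, when fibroblast assays are usually kept at or below about 0.5%. Over 48 hours, I'd expect 4% to stress the cells substantially and 10% to kill much of the monolayer. Toxoplasma needs living host cells and may suffer from the solvent directly, so DMSO alone could give your whole curve. Would the controls reveal that? Medium-only wells lack the solvent, and pyrimethamine only shows that the assay detects inhibition, so they wouldn't.

I wouldn't list an IC50 of 20 µg/mL, then. I'd enter "not determined, confounded by 4–10% DMSO". Remake the stock at 10 mg/mL or more, if it dissolves, and hold DMSO at the same level, no higher than 0.5%, in every well, including a vehicle control. Run the same doses on uninfected fibroblasts with a viability readout. If parasite signal falls while the hosts stay healthy, you'll have a potency worth tabulating.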